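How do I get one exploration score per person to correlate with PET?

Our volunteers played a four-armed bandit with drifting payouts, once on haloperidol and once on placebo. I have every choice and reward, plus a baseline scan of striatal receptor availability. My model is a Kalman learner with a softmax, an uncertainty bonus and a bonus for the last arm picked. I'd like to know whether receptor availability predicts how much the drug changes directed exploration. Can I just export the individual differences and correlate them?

**Best answer:** Fix the repetition term first, or those scores may mix two drug effects. People return to arms picked several trials ago regardless of payout. Those arms have low uncertainty, so your model reads the habit as uncertainty avoidance. If haloperidol weakens both habit and exploration, the changes can cancel, and a PET correlation could reflect either.

Replace the last-arm bonus with a choice trace. Start each session with H = 0 and update every arm after each choice:

H_i ← H_i + α(1[i chosen] − H_i).

Using pre-choice values, fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], where μ is the Kalman mean and U is the uncertainty bonus. Put hierarchical drug shifts on β, φ, ρ and logit α, since the drug could alter both the strength and the duration of the habit.

For U, try the number of distinct other arms sampled since i was last picked. It can fit as well as Kalman uncertainty or better, though its edge is uncertain, so cross-validate both, with and without the trace.

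Check by simulation that individual φ shifts are recoverable and that changing only ρ or α doesn't produce them. Then regress the φ shift on receptor availability within the hierarchical model.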